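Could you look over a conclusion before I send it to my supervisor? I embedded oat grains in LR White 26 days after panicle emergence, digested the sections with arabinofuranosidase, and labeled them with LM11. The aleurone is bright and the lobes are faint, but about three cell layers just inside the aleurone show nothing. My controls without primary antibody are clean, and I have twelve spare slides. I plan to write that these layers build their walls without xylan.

Hold that sentence until you have tried alkali. Those layers can stay blank after arabinofuranosidase yet label strongly after NaOH, probably because it strips acetyl groups that the enzyme leaves behind.

Swell spare sections in 2 M urea for 30 minutes and wash in PBS. Pilot 0.1 M NaOH for 30–60 minutes at room temperature, choosing the mildest treatment that gives plateau labeling on intact sections. Wash to neutrality, block, and apply LM11. Image beside adjacent enzyme-only and buffer-only sections at identical settings, and describe the distribution from the alkali-treated ones.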